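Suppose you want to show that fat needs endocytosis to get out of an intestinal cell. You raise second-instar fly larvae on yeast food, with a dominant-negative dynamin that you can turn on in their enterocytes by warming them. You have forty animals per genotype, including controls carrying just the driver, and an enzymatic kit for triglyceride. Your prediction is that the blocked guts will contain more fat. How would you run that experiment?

The number your kit reports arises from a running balance: uptake plus synthesis, minus export and consumption. Inhibit dynamin and export apparently fails first, so droplets mount within 3 hours and crowd the posterior midgut by 6. By 24 hours, however, they have fallen sharply. Uptake may have failed as well, though that idea remains untested.

So take your guts at roughly 6 hours. Wait a day for a bigger signal and you might wrongly reject your prediction. These times come from images alone, so verify them with a stained time course in your own larvae.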